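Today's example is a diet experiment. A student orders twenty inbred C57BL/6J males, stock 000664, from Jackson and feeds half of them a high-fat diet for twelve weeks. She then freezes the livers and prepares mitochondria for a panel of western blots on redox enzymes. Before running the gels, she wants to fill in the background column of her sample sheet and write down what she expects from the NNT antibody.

When should a strain name make you hesitate? It should when a line was founded on mixed stock. K18-hACE2, for instance, began on C57BL/6J × SJL/J, so even animals shipped by Jackson may have intact Nnt, and each needs genotyping before you predict its blot.

Now look at her order. These mice are the inbred strain itself, in which the Nnt deletion is fixed. No founding cross brought in another allele. She can write C57BL/6J, expect no full-length NNT on either diet, and run her gels with the usual positive control.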